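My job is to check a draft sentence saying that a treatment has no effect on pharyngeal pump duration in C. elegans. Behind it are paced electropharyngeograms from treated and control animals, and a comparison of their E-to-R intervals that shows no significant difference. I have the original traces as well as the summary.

I can't endorse that yet. R tells me the corpus has repolarized, but the terminal bulb could be staying contracted longer. I'll blind myself, mark the bulb's small subsequent r spike wherever it is clear, and redo the per-animal comparison using t(r) − t(E). That is how the lengthening of paced wild-type pumps by the L-type antagonist nemadipine-A becomes visible. Experience elsewhere is inconsistent, so I'll check against filmed grinder strokes, timed from onset to farthest travel. Meanwhile, the sentence should claim only that we detected no E-to-R change.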